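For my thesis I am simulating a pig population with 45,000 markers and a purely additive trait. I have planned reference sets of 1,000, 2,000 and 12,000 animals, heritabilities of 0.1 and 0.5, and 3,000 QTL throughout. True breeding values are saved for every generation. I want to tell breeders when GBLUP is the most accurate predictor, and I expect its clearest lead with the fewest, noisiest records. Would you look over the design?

Simulated breeding values are sums of allele counts times QTL effects. With normal effects and U-shaped frequencies, a trait with 50 QTL gets much of its variance from a handful, whereas 3,000 QTL spread it thinly. Your design covers only the second case, which suits GBLUP's equal marker variances.

Vary QTL number, because it largely settles the ranking. At 50, a tuned random forest can beat GBLUP, especially with 1,000–2,000 animals and heritability 0.1, just where you expect GBLUP to shine. Forest accuracy declines with more QTL, while GBLUP's stays almost flat.

1. Cross 50, 100 and 3,000 QTL with your other factors, nesting smaller QTL and animal sets inside larger ones.
2. Tune on an independent replicate. Include a residual neural network, which may win with 50–100 QTL and 12,000 animals.
3. Fit all models to 20 shared replicates and predict a later generation.
4. Report correlations with true values as paired differences from GBLUP, with standard errors.
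5. Regress true on predicted values, expecting slopes above one for forests.

These thresholds rest on a single design, so yours may differ.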